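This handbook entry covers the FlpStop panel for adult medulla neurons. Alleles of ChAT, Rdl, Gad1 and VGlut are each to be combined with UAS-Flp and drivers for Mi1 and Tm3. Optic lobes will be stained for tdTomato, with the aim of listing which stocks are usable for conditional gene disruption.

1. Pilot every allele in each cell type, because success does not transfer. In Mi1, ChAT and Rdl label most cells, while Gad1 and VGlut label none despite working in other neurons. This does not predict Tm3.
2. Include an independent UAS-GFP and count red among green cells in several brains. GFP reveals the targets that stay dark.
3. Stain no-Flp flies too. When they are dark, red cells carry an inverted cassette. If most targets are red, proceed.
4. If few or none are red, cross the allele to nSyb-GAL4 with UAS-Flp and stain 5–7 days after eclosion. Red neurons show a functional allele. Darkness could extend to all neurons, so a negative result calls for PCR of the cassette before disposal.
5. Test the driver with an allele known to label those cells, such as ChAT for Mi1. If it fails, troubleshoot the driver, Flp or staining.
6. If both controls label, record the pairing as dark with inversion unknown. Silencing of the host gene is only a proposed cause. Keep the stock, and verify inversion or gene loss before interpreting phenotypes.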